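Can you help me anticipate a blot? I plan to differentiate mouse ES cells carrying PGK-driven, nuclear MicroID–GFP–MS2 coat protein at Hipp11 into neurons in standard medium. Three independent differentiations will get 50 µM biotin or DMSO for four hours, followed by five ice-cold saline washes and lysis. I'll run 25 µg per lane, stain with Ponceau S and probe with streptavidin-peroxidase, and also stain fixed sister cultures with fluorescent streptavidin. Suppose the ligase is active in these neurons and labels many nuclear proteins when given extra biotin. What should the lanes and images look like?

The biotin lanes should show a strong ladder or smear across many sizes, with similar Ponceau staining throughout, and the images should show bright streptavidin signal overlapping nuclear GFP. DMSO samples should be much fainter, with some labelling from biotin already in the medium.

Could the cells' own biotinylated proteins mimic this? They are mainly a few carboxylases, giving bands near 75, 130 and 250 kDa and mostly mitochondrial staining. They are already largely biotinylated in standard medium, so they should look similar in both conditions, and they cannot produce a broad new smear with nuclear staining. The biotin-dependent increase will therefore reflect MicroID activity, on top of those few shared bands.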